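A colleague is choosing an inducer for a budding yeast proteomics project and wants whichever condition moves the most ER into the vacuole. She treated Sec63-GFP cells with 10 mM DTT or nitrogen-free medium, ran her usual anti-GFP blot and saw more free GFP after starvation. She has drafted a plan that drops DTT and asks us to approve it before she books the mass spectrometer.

The DTT concentration stands out, since about 8 mM is enough to block vacuolar proteases in this yeast. Those enzymes make the band she scored. Her DTT-treated vacuoles could hold plenty of uncut Sec63-GFP, so she may be discarding the very condition she wants.

The booking should wait for one imaging experiment. She should add a vacuole lumen marker and photograph untreated, DTT-treated and starved cells at the same time, initially 12 hours. After background correction, she should calculate vacuolar GFP / whole-cell GFP and subtract the untreated ratio. GFP glows whether cut or intact. Because this ratio is unvalidated and varies with vacuolar pH, electron microscopy of vacuolar contents is sensible before an expensive commitment.

Counting cargo-filled autophagosomes in a fusion mutant would suit fission yeast. Here it would miss the ER whorls that enter the vacuole directly under DTT.

She should choose whichever treatment delivers more ER at her intended dose and harvest time. That may still be starvation, but her blot cannot decide it.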